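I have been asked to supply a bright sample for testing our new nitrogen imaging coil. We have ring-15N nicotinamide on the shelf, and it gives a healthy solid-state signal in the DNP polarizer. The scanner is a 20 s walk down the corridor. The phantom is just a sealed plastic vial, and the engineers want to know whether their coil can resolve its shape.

My instinct is neutral buffer, but low-field relaxation along that corridor would erase nearly everything. The pKa of 3.35 misleads me here, because the lifetime keeps lengthening well into strong base. I will dissolve in ordinary water made alkaline with NaOH, verify pH 12–13 afterward, and image it that way. Then I need neither a protective additive nor a magnetic carrier. Heavy water would not save a neutral sample and could weaken an alkaline one. Experience is limited and labs disagree, so I will first compare arrival signals at pH 7 and 13.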